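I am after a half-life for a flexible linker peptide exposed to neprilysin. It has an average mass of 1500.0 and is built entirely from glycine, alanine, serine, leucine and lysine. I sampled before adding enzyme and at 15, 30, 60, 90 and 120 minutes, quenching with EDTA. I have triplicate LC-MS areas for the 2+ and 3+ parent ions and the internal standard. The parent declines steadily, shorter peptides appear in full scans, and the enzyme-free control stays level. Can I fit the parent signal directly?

Yes, you can. The parent signal misleads when a peptide oxidizes during incubation, most often at methionine and sometimes at residues such as cysteine or tryptophan. Uncleaved material then shifts to a higher mass and has to be added back into the total. None of your five amino acids oxidizes readily under these conditions, so the parent ions represent the uncleaved linker and the ordinary analysis applies.

1. Integrate the 2+ and 3+ ions, near m/z 751.0 and 501.0, using consistent peak boundaries. Add those two areas for each injection.

2. Divide by the internal standard area from the same injection to obtain R(t). This compensates for differences in the amount injected.

3. Calculate percent remaining as 100 × R(t)/R(0), using each replicate's own pre-enzyme sample as R(0).

4. Treat the enzyme-free control in the same way. Its level trace argues against appreciable loss to the tube walls or breakdown in buffer, and leaves nothing to subtract.

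5. Check that the shorter peptides have masses expected for pieces of the linker and that they accumulate as the parent disappears. This ties the decline to cleavage.

6. Fit each replicate to percent remaining = 100 × exp(−kt), and inspect the residuals. A single exponential is expected when the substrate is well below its Km and the enzyme stays active.

7. Calculate each half-life as ln(2)/k, then report the mean and standard deviation. If the curves have not reached 50% by 120 minutes, state that the value is extrapolated.

Give the enzyme and peptide concentrations, buffer and temperature with the result, because the half-life belongs to those conditions. The data you already have are enough for this calculation.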